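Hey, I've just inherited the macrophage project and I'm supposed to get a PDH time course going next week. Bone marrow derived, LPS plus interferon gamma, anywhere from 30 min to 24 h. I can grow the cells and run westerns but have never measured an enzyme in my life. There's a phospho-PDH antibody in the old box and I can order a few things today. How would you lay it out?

I'd pair westerns with an immunocapture PDH activity kit, which runs much like an ELISA. Phosphorylation alone can mislead here, because nitric oxide also inactivates PDH through its lipoyl groups. Order the kit, Griess reagent for nitrite, and antibodies to total PDHA1, DLAT and lipoic acid.

Treat day 7 macrophages with 100 ng/mL LPS and 20 ng/mL interferon gamma for 0, 0.5, 2, 6, 12 and 24 hours, staggering the starts to harvest together. Aim for three mice, with one six-well-plate well per point for blots and a 10 cm dish for activity. Start the marrow now.

Save the medium for nitrite to confirm activation. Wash with cold PBS and lyse blot samples with protease and phosphatase inhibitors. For activity, use the kit's detergent with 10 mM sodium fluoride to preserve phosphorylation, and assay that day. Avoid RIPA, which disrupts the complex, and added DTT, which can reverse inhibition.

Practice first on twofold dilutions of untreated lysate plus a buffer blank. Activity is the slope of absorbance against time, so choose a load where doubling the protein doubles the slope, then load everything equally in duplicate. Test the old antibody too: 5 mM dichloroacetate for four hours should fade its band.

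Expect the clearest drop late. If cells are scarce, measure activity at just 0, 6 and 24 hours.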